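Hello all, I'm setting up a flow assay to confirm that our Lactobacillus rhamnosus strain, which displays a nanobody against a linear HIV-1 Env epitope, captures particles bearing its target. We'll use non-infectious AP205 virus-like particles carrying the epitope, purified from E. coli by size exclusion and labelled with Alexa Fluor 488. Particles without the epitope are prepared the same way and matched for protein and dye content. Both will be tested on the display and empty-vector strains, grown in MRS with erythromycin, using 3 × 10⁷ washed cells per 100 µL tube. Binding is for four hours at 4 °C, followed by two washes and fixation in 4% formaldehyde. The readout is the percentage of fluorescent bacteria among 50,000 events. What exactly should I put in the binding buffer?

My starting point would be PBS with BSA, so let me see whether anything in your setup demands more.

Lactobacilli make acid, and a falling pH could weaken binding or make particles stick. But you have 3 × 10⁸ cells per mL, and assuming about a femtolitre each, they occupy only 0.03% of the volume. Even releasing a generous 0.5 M of internal acid would add just 0.15 mM, against roughly 10 mM phosphate. That leaves out fresh fermentation, but washed cells at 4 °C without sugar should manage very little. You don't need stronger buffering or azide.

Would the blocker run short? At an assumed 5 µm² per cell, your bacteria present about 1.5 cm², and the tube adds a similar area. Coating that takes on the order of a microgram of protein, whereas 1% BSA supplies a milligram. BSA won't necessarily mask every adhesin or charged wall polymer, but physiological salt weakens electrostatic sticking, and your matched particles and empty-vector strain will expose what remains. Those controls also address labelled E. coli material that survives size exclusion. I see no reason to add detergent or extra salt in advance.

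Could you lose the display over four hours? Cold, washed cells will barely divide, so plasmid loss is negligible and erythromycin is unnecessary. Surface proteolysis should be slow as well. Nanobody binding to a linear peptide normally needs no divalent cations, and reducing agents would only put the nanobody and capsid disulfides at risk. Dissociation during washing is also unlikely to dominate, since each particle carries many epitopes and can hold on through several nanobodies.

So use PBS at pH 7.4 (137 mM NaCl, 2.7 mM KCl, 10 mM Na₂HPO₄ and 1.8 mM KH₂PO₄) with 1% w/v BSA, filtered at 0.22 µm, for binding and both washes. I'm confident that this ordinary buffer suits the assay as you have designed it.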